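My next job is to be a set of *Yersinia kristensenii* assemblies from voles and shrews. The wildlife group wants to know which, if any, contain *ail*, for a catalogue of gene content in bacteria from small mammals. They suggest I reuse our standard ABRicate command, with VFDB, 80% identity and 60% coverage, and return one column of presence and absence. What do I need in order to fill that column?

The absences are the part I have to earn. In *Y. enterocolitica* biotypes 2/3, 4 and 5, that command with one database version misses *ail* across complete collections of carriers while listing their other virulence genes. That is as far as the established failure extends. I don't know how it behaves in *Y. kristensenii*, and I have no grounds for assuming this species escapes.

Could I borrow a control from a relative? No. People who run this screen find that it detects *Y. pseudotuberculosis ail* while failing on *Y. enterocolitica*, so success in one species cannot vouch for another.

First, I'll check the assemblies and annotate them all with Bakta 1.10.1. Then I'll script the extraction of anything annotated as *ail*. That recovers the missed *Y. enterocolitica* carriers. Since I am carrying the approach into another species, I'll inspect the extracted genes to be sure I am not counting related outer membrane proteins.

Second, if the group wants the quick command alone for later batches, I'll ask for independently confirmed *Y. kristensenii* carriers from the lineages they sample, along with a non-carrier. These must go through the same command, database and output parsing as everything else.

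Third, I'll fix the interpretation beforehand. If every carrier shows *ail* and the non-carrier stays blank, the command will do for those lineages. If a carrier shows its other expected genes but lacks *ail*, I have caught a miss, without explaining it, and must annotate. Any other pattern sends me to troubleshoot the run. Without confirmed carriers, the command stays unvalidated.

Finally, I'll record the method for each call, with software and database versions, cutoffs and control results. Strong, full-length hits can stand, while unvalidated blanks get "not detected by the screen; carriage undetermined."

I'll schedule the Bakta run and fill the column from that.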